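Pseudomonas putida carrying a tetracycline-controlled fluorescent reporter can glow almost as brightly without inducer as with it. The same switch behaves well in E. coli, but possibly makes too little repressor in its new host, so uninduced cultures are no negative control.

Even in E. coli, engineered T7 promoters keep working under saturating repressor. Their leak grows with promoter strength and polymerase supply, possibly because polymerase slips in just after DNA replication, before the repressor returns. In both cases, how far "off" lies from zero depends on the setting.

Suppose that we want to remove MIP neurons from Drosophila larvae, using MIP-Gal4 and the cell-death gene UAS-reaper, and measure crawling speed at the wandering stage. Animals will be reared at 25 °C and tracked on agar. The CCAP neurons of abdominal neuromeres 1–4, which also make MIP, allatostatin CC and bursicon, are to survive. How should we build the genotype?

Sparing them calls for a repressor, Gal80, which must overcome Gal4 much as the bacterial repressors must hold back polymerase. Any shortfall could let Reaper kill protected cells, and slower crawling might then be blamed on the wrong neurons.

The obvious line, CCAP-Gal80, leaves MIP-Gal4 partly active in these cells, probably through insufficient supply. Burs-Gal80 and Pburs-Gal80, built from co-expressed genes, suppress it. Start with Pburs-Gal80, whose pattern is narrower. Combine it with MIP-Gal4 and UAS-mCD8-GFP, and look for CCAP-positive, GFP-negative cells in all four segments, with GFP retained in the targets. Because reporter suppression does not prove protection from Reaper, also count surviving CCAP cells in the ablated larvae against parental controls.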